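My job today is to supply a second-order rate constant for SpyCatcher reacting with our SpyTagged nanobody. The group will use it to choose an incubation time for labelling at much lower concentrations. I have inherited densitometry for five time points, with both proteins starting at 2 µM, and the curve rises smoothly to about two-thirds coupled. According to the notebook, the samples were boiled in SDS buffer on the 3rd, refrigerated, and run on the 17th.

First I need to repeat the time course and run the gel straight after denaturation. Those tubes held both partners for two weeks, and conjugate may keep forming after boiling, possibly because SpyCatcher refolds. That could overstate the rate and lead us to choose too short an incubation. A smooth curve cannot tell me when the bonds formed.

With a gel waiting, I will stagger the starts so that all reactions end together, add SDS buffer, heat for five minutes at 95 °C and load at once. The coupled fraction is f = 1 − U/U0, where U is the free nanobody band and U0 is an equally loaded unreacted control. For equal starting concentrations c, f/(1 − f) = kct, so I can fit k against time t and then predict the dilute incubation.

The inherited fractions go in the record as upper bounds. The effect is poorly documented and its dependence on time and temperature is unknown, so I cannot correct them. Rerunning my new samples after two refrigerated weeks would show whether it matters here.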